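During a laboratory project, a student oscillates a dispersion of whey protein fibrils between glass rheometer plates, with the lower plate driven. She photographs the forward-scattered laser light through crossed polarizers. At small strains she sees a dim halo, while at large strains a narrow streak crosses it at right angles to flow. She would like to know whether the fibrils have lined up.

Question 1. Does the streak's arrival at large strain show that it belongs to the sample?

It does not. Plates and optics can produce streaks that pass crossed polarizers. A wider swing exposes other parts of the glass, and the sample's birefringence also changes with strain, so an artifact can seem to respond to deformation.

Question 2. What should she do before measuring anisotropy?

Above all, she should photograph the empty fixture at several lower-plate angles, keeping her beam position, polarizers, exposure, and gain. One photograph tests just one patch. If streaks show up, she should clean and measure again. She should then cover leftover artifacts with fixed sectors sized from the blanks, treat those pixels as missing, and plot intensity against azimuth in a constant ring outside the beam stop.

Question 3. When may she claim alignment?

A streak that appears in no blank, outlasts cleaning and reloading, and varies reproducibly with strain should remain unmasked and can be attributed to micron-scale structure. Alignment of the fibrils themselves requires further evidence, such as birefringence or X-ray scattering.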